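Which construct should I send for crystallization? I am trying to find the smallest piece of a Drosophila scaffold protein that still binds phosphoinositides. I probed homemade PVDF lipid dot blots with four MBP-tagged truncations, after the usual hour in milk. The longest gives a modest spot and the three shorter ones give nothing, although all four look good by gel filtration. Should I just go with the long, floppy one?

Retest the short ones before you discard them, because that hour in milk may have set your domain boundary. Pre-blocking can suppress lipid binding, perhaps by burying the head groups, and a weaker fragment may then vanish altogether.

Make new blots and air-dry them for 30–60 minutes. For each construct, prepare fresh 5% skimmed milk in PBST (PBS plus 0.1% Tween 20) and stir in the protein first. Match the molar concentrations while staying within 1–5 µg/mL. Now drop in the dry blot, with no earlier blocking, and rock overnight at 4°C. The milk still coats the membrane, but your fragment gets to compete for the lipid. Do four ten-minute PBST washes and continue with your normal antibody detection.

This has not been widely tested, so give pre-blocked duplicates the same overnight incubation and image them alongside. Add solvent and nonbinding lipid spots, an MBP-only blot and a known binder. Then take the shortest positive fragment, verify its binding by microscale thermophoresis, and send that one.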